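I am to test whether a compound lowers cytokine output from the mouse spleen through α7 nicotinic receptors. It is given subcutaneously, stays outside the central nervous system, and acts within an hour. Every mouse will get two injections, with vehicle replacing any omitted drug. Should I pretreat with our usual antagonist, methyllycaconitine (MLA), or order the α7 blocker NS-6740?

Injection stress can shift cytokines, but all groups get the same two injections, so it won't bias the comparison.

What makes me pause is relying on an injected blocker to find its receptor. Where a barrier intervenes, the receptor keeps working and looks irrelevant. Systemic MLA at 10 mg/kg may occupy only about a sixth of brain α7 receptors. Reports are mixed, so for a brain question I would measure occupancy and consider NS-6740.

Brain blockade may well be poor in these mice too. But my compound never gets there, so any receptors it binds are peripheral and accessible to circulating MLA.

I'll use MLA, with the ordinary four groups: vehicle, compound, MLA and both drugs.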